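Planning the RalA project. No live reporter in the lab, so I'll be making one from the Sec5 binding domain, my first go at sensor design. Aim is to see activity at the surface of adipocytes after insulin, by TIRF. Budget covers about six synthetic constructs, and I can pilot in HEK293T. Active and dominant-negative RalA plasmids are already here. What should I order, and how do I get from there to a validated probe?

I'd order single, double and triple Sec5 Ral-binding domains (roughly residues 1 to 100) fused to mNeonGreen, a single domain on dimeric dTomato, and published binding-dead versions of the double and dTomato designs. Use weak promoters, flexible linkers and codon-varied repeats.

1. In HEK293T, pick the design that is cytosolic in starved cells and recruited best by active RalA. Dominant-negative RalA and dead probes should give no recruitment. Some domains stick to the membrane at rest when directly repeated. If Sec5 does, try the dTomato design or put mNeonGreen between two copies.
2. Test endogenous activation with 50 to 100 ng/ml EGF after starvation.
3. Starve adipocytes for three hours, then image dim cells by TIRF every 10 seconds around adding 100 nM insulin, ratioing to a membrane marker.
4. Knock down RalA and RalB separately, since Sec5 binds both, and compare timing with a pull-down.
5. Confirm that GLUT4 translocation survives, because the probe competes with the exocyst. If it doesn't, reduce expression or repeat number.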